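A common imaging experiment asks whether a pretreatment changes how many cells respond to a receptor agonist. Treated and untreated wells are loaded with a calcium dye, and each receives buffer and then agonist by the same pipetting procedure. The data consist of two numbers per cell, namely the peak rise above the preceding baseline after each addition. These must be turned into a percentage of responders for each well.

The rule follows from the two sources of a rise after buffer. One is measurement noise. The other is real activation by moving liquid, which pretreatment can increase.

Suppose that a fraction f of cells is activated to height H. Neglecting noise, the customary cutoff of mean + 3 SD equals H[f + 3√(f(1 − f))]. With one cell in five activated, this is 1.4H, so even agonist responses of full height H are missed. Greater excitability can thus produce a lower count.

Noise varies between wells, so the local estimate is worth keeping, but it needs a bound that treatment cannot move. Choose that bound, C, in advance, above the noise in pooled untreated buffer data and below clear responses. Then score agonist rises in each well against:

cutoff = min(buffer mean + 3 SD, C)

Score buffer rises against C alone, and report that percentage as mechanical sensitivity.

The reasoning requires constant acquisition settings and separable noise and signal. Vary C to check the conclusion, and use an antagonist to establish that the counted responses depend on the receptor.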